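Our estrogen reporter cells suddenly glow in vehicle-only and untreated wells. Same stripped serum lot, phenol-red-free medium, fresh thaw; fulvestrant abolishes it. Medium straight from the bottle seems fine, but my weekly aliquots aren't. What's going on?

Your aliquot tubes are most likely leaching something estrogenic. Fulvestrant shows that the signal depends on the estrogen receptor, and the clean bottle points to something picked up during aliquoting or storage. A new tube brand or lot could explain the sudden onset.

- If it's the tubes or caps, return to the previous lot or use glass baked at 400°C for about four hours, with PTFE-lined caps.
- A filter, syringe or pipette used only for aliquoting could also be responsible. Change the brand or drop the step, and discard the first few milliliters through any filter.
- If you add supplements only to the aliquots, or prepare them near estradiol stocks, suspect contamination. Replace the supplements, clean the hood and keep separate pipettes for hormones, since picomolar carryover is enough.

To separate these in one assay, pour bottle medium into a current tube, a different brand of tube and baked glass. Put medium through your full aliquoting routine into a second glass vessel. Hold them for two days at 37°C, or your usual week cold, then test alongside bottle medium, with and without fulvestrant. A signal from the current tube alone identifies the plastic, while one from the second glass vessel implicates handling or additives.

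Meanwhile, discard the aliquots and work from the bottle. Give exposed cells three or four days in clean medium, and repeat recent assays, because the raised baseline can hide weak agonists.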